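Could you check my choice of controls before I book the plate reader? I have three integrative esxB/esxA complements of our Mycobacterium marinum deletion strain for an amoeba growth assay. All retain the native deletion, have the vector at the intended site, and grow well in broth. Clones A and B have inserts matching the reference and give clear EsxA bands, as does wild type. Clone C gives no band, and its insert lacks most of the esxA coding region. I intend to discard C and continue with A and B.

Discard C and go ahead with A and B. A missing band can mislead when a clone is genetically correct, because an intact insert may supply enough EsxA for roughly wild-type growth while staying below the blot's detection limit. Clone C has lost most of the coding region, so it cannot make even a trace of intact EsxA. Its blank lane means what you took it to mean, and longer exposures would not change the decision.

Run the assay in the usual way.

1. Record A and B as your chosen clones now, and note the defective insert as the reason for excluding C. Report both chosen clones however they perform.
2. Infect amoebae with A, B, wild type, and the deletion mutant in parallel. Confirm that the starting bacterial loads are similar.
3. Follow bacterial fluorescence for about 72 hours at 25°C. Carry out at least three independent experiments, with all four strains in each.
4. Divide every curve by its first reading, and take the fold change at a time you fixed beforehand.
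5. Calculate (complement − mutant)/(wild type − mutant) for each clone in each experiment. Zero indicates no rescue and one indicates full rescue. Use the variation between experiments for your uncertainty.
6. Accept complementation if growth is reproducibly above the mutant's and close to wild type's. Present the blot separately as a description of expression.

If A or B fails to rescue, examine its envelope lipid PDIM by thin-layer chromatography. A hemolysis test cannot substitute, since bacteria lacking PDIM can lyse red cells normally and still grow poorly in amoebae. If both rescue, you have the growth controls you need. Any claim about normal secretion or vacuole damage would require its own measurement.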